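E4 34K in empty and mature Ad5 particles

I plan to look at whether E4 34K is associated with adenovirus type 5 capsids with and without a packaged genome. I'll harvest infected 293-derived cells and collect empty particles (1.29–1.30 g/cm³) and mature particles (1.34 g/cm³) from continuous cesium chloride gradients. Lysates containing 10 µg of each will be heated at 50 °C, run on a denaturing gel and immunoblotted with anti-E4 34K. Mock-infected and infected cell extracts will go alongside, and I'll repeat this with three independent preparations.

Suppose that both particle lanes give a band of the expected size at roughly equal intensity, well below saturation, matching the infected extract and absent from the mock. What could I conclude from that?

I first wonder whether mature virions trailing into the lighter band could supply its signal. To give equal intensity at equal protein loading, they would have to make up most of that fraction. These densities resolve well on a continuous gradient, and a few percent carryover would give only a faint band, so I can dismiss that.

Next I consider what cesium chloride does besides separating particles. Several molar salt can strip loosely bound proteins, which would lose signal and cannot explain its presence. It also discourages casual sticking. Free protein does band near 1.3 g/cm³, so it could contaminate the empty fraction, but matching that signal in the denser band would be a considerable coincidence. Blotting neighbouring fractions would show whether the signal peaks with the particles.

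Then there is the mild heating. At 50 °C in SDS, capsids come apart, although hexon can remain trimeric. Some E4 34K could stay in complexes, but both lanes show the expected size, matching the infected extract. Hiding a large difference would require markedly unequal release, which I have no particular reason to expect.

I would conclude that E4 34K copurifies with both empty and mature Ad5 particles in broadly similar amounts, so its association does not require a packaged genome. Because empty particles lack much of the core protein, 10 µg contains roughly a fifth to a quarter more capsids, a difference too small for this blot to resolve reliably. The result does not establish copy number, position or a role in packaging.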